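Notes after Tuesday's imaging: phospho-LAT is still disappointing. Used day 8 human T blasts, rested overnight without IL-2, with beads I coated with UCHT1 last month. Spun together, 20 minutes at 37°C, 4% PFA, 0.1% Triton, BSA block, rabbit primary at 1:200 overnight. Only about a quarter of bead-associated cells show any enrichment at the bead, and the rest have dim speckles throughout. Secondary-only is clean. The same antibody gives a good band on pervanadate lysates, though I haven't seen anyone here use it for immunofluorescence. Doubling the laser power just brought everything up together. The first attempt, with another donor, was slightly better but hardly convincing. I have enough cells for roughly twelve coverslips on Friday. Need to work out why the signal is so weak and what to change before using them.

Most likely I'm fixing too late. Phospho-LAT peaks within the first few minutes and can be largely gone by 20. Next suspects are the month-old beads, then the antibody, since a pervanadate band doesn't show that it works in fixed cells.

I'll coat fresh beads on Thursday and divide Friday's coverslips this way:

- Six get old or fresh beads for 2, 5 or 20 minutes.
- Two get cells with or without fresh 100 µM pervanadate for 5 minutes.
- One gets isotype beads for 5 minutes.
- Two get old or fresh beads for 5 minutes, stained with directly labeled anti-phosphotyrosine, since anti-mouse would light up the UCHT1.
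- One gets fresh beads for 5 minutes, with cold methanol replacing Triton.

I'll prewarm everything, spin for 30 seconds and stop with an equal volume of 8% PFA. Washes and block will be in TBS with 1 mM orthovanadate. Phalloidin will identify real contacts, except after methanol, and laser settings stay fixed.

If early samples work with both batches, it was timing. If only fresh beads work, it was the coating. If pervanadate cells stay dim, the stain is at fault, so I'll adopt methanol if it helped, or switch to phospho-ZAP70 Y319 or a phospho-LAT antibody validated for imaging.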